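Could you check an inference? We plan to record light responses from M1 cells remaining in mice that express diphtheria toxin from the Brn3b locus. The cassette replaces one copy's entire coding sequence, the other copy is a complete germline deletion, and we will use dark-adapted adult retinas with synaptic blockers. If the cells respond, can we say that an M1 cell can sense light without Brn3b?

Calling survivors negative is usually risky, because a test with a second requirement misses cases that meet only the first. An overlap score in microscopy, say, misses protein that reaches an organelle but settles alongside it. With toxin, cells must both express the gene and die. Some M1 cells live, probably through low dosage, while making enough Brn3b that its deletion shrinks them like the other subtypes. Entrainment suffers in those knockouts too.

But hidden Brn3b needs a working gene, and your mice have never had one. However active the locus is, neither copy encodes the protein. Go ahead with the recordings, and if the cells respond, conclude that they can sense light without Brn3b.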